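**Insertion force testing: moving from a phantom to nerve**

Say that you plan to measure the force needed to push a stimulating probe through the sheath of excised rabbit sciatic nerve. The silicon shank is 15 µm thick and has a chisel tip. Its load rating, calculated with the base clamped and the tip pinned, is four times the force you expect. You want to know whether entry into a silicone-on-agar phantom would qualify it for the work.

**Possible fault:** Thin shanks can pierce a secured phantom and have a severalfold pinned-tip margin, yet often buckle on a sheathed ganglion. Whether nerve trunks cause the same trouble is unknown, so test in the nerve itself.

**Check:** Calculate the buckling load P = π²EI/(KL)² with K = 0.7. Here E is Young's modulus, L is unsupported length, and I = wt³/12 for width w and thickness t. Record force and video for about ten insertions into fresh nerve at your working angles.

- If the shank bows well below P, redesign with the free-tip value, K = 2. Matching the old load takes about twice the thickness, before any added margin.
- If it bows near P, remeasure the penetration force with a shank too stiff to buckle, and resize.
- If it enters every time, confirm that in nerves from other rabbits before adopting it.

**If you cannot test:** Use K = 2, and choose a thickness that makes P about three times the expected penetration force.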